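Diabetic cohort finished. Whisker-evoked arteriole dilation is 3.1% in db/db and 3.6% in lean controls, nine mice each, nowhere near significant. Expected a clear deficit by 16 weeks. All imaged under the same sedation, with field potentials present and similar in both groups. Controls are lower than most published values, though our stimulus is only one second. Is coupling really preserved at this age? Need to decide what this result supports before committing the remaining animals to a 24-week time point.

This shows no detectable deficit under your conditions, but doesn't establish preserved coupling. Controls at 3.6% leave little room to see a loss. Calculate the confidence interval on the difference, by mouse, and see whether it excludes the deficit you expected.

I'd suspect the sedation first, particularly chlorprothixene or isoflurane above roughly 1.5%, which can blunt dilation in both groups despite intact field potentials. The short stimulus also gives smaller responses and could miss a deficit in sustained dilation.

Drug effects vary between labs, so before committing, test three or four lean mice with 1-second and 10 to 20-second stimuli, both sedated and awake. If awake isn't feasible, try about 1% isoflurane without chlorprothixene, allowing for a later peak. Add 5% CO2 to check dilator reserve, and compare resting diameters in your existing data.

If controls reach around 10%, pilot that protocol in db/db mice and use it at 24 weeks, accepting that it won't compare directly with 16 weeks. Otherwise, fix the preparation first.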